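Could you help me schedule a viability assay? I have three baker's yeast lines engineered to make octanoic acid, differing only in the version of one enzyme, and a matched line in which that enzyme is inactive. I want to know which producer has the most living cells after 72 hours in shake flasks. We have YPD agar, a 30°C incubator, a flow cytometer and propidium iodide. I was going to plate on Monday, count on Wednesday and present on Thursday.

Plate on Monday, but move the presentation to the following week. Cells injured by their product may take days to restart, and nearly identical lines can differ in how long they take. Wednesday's numbers could favor a quick recoverer over a line with many more survivors. Your most important step is to recount the same plates until they stop gaining colonies.

1. Grow three independent cultures of each line, including the inactive control. At 72 hours, measure total cells/mL and check under the microscope for clumps, which distort counts.
2. Spread 0.1 mL of several tenfold dilutions on nonselective YPD. Incubate a few unused plates alongside them to reveal contamination.
3. On Wednesday, dot every colony on the underside of its dish and record a preliminary count. Save the sparse plates too, as they may fill in.
4. Keep the dishes at room temperature in a loosely closed humid container. Dot and tally new colonies daily, continuing at least through Saturday.
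5. Finish when every line has gone two days in a row without a new colony. The usual allowance of about five days comes from limited experience with bacteria, and your yeast may need longer. Your daily tallies will tell you.
6. Select plates with 30–300 colonies at the end. Calculate CFU/mL as colonies divided by the product of 0.1 mL and the fractional dilution. Divide that by total cells/mL for the culturable fraction.
7. Confirm that the control comes close to one colony per cell and the unused plates are clear.
8. Rank the producers by final culturable fraction. Show recovery time and propidium iodide results beside it, since neither tells you how many cells can reproduce.

Finally, divide Wednesday's count by the final count for each line. If those ratios are similar, your shorter schedule will do for ranking these lines at this culture age. Check again whenever either changes.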